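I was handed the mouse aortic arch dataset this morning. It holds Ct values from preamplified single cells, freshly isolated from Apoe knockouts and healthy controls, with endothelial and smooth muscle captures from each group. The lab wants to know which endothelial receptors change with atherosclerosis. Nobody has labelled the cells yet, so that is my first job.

Most people would start by dropping everything with detectable Myh11. I could lose every endothelial cell that way, since all may carry traces. That observation has little replication, so I will plot candidates against real smooth muscle, separately by group because disease lowers muscle Myh11. If the midpoint of their median Ct values sits in a clear gap, I will keep Cdh5-positive cells whose Myh11 appears later or never. I will then look for Gpr116 and Eltd1 with little Lgr6 or Mrgprf, remembering that disease also lowers Cdh5, Gpr116 and Lgr6.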